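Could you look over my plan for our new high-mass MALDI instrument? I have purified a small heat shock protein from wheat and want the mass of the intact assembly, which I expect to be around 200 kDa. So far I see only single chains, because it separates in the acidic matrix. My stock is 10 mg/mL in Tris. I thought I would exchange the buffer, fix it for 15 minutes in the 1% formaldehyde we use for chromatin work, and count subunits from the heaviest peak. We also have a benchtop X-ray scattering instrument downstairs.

Your most important change is to use BS³ as the cross-linker. The chromatin recipe is meant for cells, and with purified protein it can disrupt assemblies and form aggregates in ten minutes. That happens in the tube, whichever instrument follows, so your heaviest peak could be something you created. BS³ at 1-10 mM usually preserves overall shape for up to an hour.

1. Exchange the protein into HEPES or phosphate near pH 7.4, because Tris consumes the reagent. Dissolve the BS³ immediately before adding it.
2. Begin at 1 mM. The molar excess is reagent concentration in mM multiplied by mass in kDa and divided by protein concentration in mg/mL, which makes yours 20 per assembly. Reduce the dose if you dilute the stock.
3. Withdraw portions at 10, 30 and 60 minutes, bringing each to 50 mM Tris, pH 8. Carry a portion without reagent alongside them.
4. Find the mildest condition that holds the assembly together on a denaturing gel. If linkage is incomplete, increase BS³ toward 5 mM.
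5. Take that sample and the control downstairs with their matching buffers. After subtraction, reject any treatment that lifts the curve below about 0.5 nm⁻¹ or blurs its oscillations. Please make time for this, since the dose guidance comes from a narrow range of proteins and very large aggregates may never appear in a MALDI spectrum.
6. Desalt the accepted sample and record its spectrum, allowing for the mass of attached reagent when you count subunits.

Should you be restricted to formaldehyde, use 0.1% (33 mM), stop after 10-20 minutes with 500 mM Tris, pH 8, and load the gel without heating. Do not compensate for weak linkage with more time or a higher dose. I would not rely on methanol-free formaldehyde or a gel filtration cleanup either, as neither is an established remedy.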